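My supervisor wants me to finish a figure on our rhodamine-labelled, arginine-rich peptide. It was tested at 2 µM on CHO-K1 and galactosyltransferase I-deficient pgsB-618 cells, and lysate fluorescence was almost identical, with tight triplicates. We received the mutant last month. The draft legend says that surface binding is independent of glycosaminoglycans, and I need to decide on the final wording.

That legend assumes the mutant cells lacked heparan sulfate (HS) on the day, and nothing here shows it. A newly arrived stock can carry HS-positive cells, and a month is long enough for them to dominate. Whether that is rare or common is unclear. Tight triplicates from one flask would look the same either way, so for now I will write "inconclusive".

The deciding experiment is anti-HS flow cytometry alongside fresh binding measurements. I will rest both lines for an hour after trypsin, stain with 10E4, and include viability and secondary-only controls.

Should the mutant show a positive peak, I will subclone at 0.5–1 cell per well, check for single colonies and stain roughly twenty. After freezing a negative and a positive clone, I will measure peptide binding on ice, correct each median for unstained fluorescence, and take positive minus negative. Heparin competition, with hyaluronan for comparison, will be my cross-check.

A peptide this cationic will probably still bind negative cells somewhat. I can call that remainder only HS-independent, since 10E4 ignores other anionic molecules.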